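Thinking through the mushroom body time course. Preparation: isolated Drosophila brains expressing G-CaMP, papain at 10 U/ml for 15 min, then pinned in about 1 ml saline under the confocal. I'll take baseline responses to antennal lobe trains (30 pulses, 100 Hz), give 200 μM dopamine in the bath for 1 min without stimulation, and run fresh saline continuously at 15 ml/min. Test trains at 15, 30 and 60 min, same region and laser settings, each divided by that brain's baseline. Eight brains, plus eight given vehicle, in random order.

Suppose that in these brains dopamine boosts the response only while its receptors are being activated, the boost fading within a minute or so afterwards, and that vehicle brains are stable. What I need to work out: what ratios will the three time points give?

For a boost to remain at 15 minutes, something would have to keep dopamine at its receptors, so I'll look for a reservoir. The saline exchanges about every four seconds, giving over 200 chamber volumes before the first test. Falling from 200 μM to 20 nM takes only about nine ideal exchanges, so even poor mixing leaves ample margin. Pins, tubing and the dish lining could retain a little, but dopamine is mostly charged and water-soluble, and one minute allows little oxidised coating to form.

The brain itself clears more slowly. I roughly estimate tens of seconds to a minute for diffusion over 100 μm, helped by uptake and metabolism. Papain loosens the sheath, which should ease exit as well as entry. Dopamine taken into terminals is sequestered from receptors, and I doubt such brief loading would appreciably increase later release. Clearance would need to be several times slower than I expect to affect the first test.

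Could the handling shift the signal independently? Papain damage, movement under fast flow, laser bleaching, calcium buffering by G-CaMP and repeated trains all apply to the vehicle brains, which are stable. Dopamine oxidation products are not covered by that control, but a minute in freshly made solution should produce too little to cause lasting damage.

Given the assumed transient action, I expect ratios of about 1.0 at 15, 30 and 60 minutes, indistinguishable from vehicle. The boost will have faded before the first test, and seeing it would require a train during or immediately after dopamine application.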